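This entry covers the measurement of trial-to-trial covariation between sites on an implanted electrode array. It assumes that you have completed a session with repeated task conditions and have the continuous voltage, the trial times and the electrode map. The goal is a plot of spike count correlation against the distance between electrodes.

Thresholding straight after median subtraction is customary, but residual shared background can trigger many electrodes together and inflate correlations, even with normal waveforms.

1. Measure pairwise coincidences within ±0.5 ms. Fractions widely exceeding the partner's rate times 1 ms suggest contamination.
2. High-pass at 300 Hz, omit dead channels and subtract the median, giving X. This removes slow and array-wide signals.
3. Factor the channel covariance as EΛEᵀ and set W = E(Λ + εI)^(−1/2)Eᵀ, using a small ε for stability. This whitening decorrelates channels while preserving electrode identity.
4. Recompute the covariance and W from X, leaving out events above 3σ in WX, because spikes would bias the background estimate.
5. Whiten all of X before thresholding, so shared fluctuations are suppressed first. Start at −6σ, rejecting deflections beyond 20σ as artifacts and keeping the deeper of minima within 0.2 ms to avoid duplicates.
6. Confirm that excess coincidences vanish while rates and waveforms survive, because validation of this method is thin. Match rates if they fall, since lost spikes also lower correlations.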